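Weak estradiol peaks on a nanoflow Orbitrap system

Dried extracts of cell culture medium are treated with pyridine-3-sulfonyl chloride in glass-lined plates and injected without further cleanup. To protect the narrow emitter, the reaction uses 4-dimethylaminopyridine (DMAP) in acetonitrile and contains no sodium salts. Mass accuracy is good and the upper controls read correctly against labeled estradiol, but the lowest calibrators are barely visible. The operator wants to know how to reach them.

Change the base to quinuclidine before retuning the instrument. Quinuclidine can equal carbonate buffer in this reaction, whereas DMAP is likely to cost over half the product, or about a third with dansyl chloride. Controls still pass because the labeled standard suffers the same loss.

1. Add the reagent and quinuclidine free base in acetonitrile to dry wells. Use enough base to neutralize the released HCl, plus another equivalent for a hydrochloride reagent.
2. Try 60 °C for 15 minutes. These are dansylation conditions, so adjust time and base concentration until the signal levels off.
3. Derivatize equal estradiol amounts in carbonate buffer, and desalt both sets identically.
4. Divide the absolute product area with quinuclidine by that with buffer, aiming for about 1.

If peaks stay weak, check for suppression by infusing preformed derivative after the column during a reaction blank. Send early-eluting base to waste and reestablish the quantification limit in medium.

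Support for this fix is limited, so keep the buffer check. Choose the base anew for other reagents, since DMAP does work with the activated aryl fluoride MPDNP-F.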